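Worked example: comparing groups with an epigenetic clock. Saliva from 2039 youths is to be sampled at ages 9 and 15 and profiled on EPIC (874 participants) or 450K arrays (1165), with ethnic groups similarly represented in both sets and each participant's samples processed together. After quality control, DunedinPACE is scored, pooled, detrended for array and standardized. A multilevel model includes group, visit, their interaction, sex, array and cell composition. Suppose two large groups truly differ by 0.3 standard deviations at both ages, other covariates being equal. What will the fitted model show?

Let's follow a DNA molecule from a child's mouth. It sits in a leukocyte or an epithelial cell until collection, when preservative or freezing stops the enzymes that could rewrite it. Its methyl marks are covalent and stable through ordinary storage and transfers, so what we measure still reflects the day of sampling. The age-nine sample waits longer, but it does so in both groups. The mix of cells matters more, and we have that in the model.

Next our molecule is bisulfite-converted and lands on one of two arrays. Could that choice create a group difference? The platforms can give different scores, but an offset only biases the comparison if the groups are unevenly divided between them. Here they are similarly represented, and we remove the offset anyway. Even a half-SD offset with a five-point imbalance would contribute only 0.025 SD before adjustment. Each child's samples are also processed together, so a platform switch cannot masquerade as change with age.

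What if one array compresses the differences? If it shrank them by 10%, we would see roughly 0.27 on one and 0.30 on the other, with the pooled estimate in between. DunedinPACE uses probes shared by both arrays, so we have little reason to expect anything drastic.

We should therefore see a group coefficient near 0.3 SD and a group-by-visit interaction near zero, meaning the same gap at 9 and 15. With several hundred or more per group, the gap's standard error would be roughly 0.05–0.07, so it should be clearly detected. Any shared change with age will appear in the visit term.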